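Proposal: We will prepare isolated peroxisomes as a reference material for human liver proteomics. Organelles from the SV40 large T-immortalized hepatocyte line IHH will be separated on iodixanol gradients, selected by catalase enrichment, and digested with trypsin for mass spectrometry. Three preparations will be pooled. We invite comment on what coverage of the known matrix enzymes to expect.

Review: The preparation is judged by one constituent and then taken to represent them all. When a compartment is filled by independent pathways, recovering the cargo of one says nothing about the cargo of another. A fraction can be very pure and still be incomplete.

Catalase reports on PTS1 import, and I expect good coverage of that class. However, IHH cells lack the PTS2 receptor, PEX7. Thiolase, phytanoyl-CoA hydroxylase and alkyl-DHAP synthase should therefore be scarce or absent in these fractions. Users could blame their instruments, or mistake normal amounts in other samples for enrichment. Pooling will not help.

I recommend changing the source. IHH leaves PTS2 proteins in the cytosol and is deficient in α-oxidation and plasmalogens, and although this is documented for just one stock, it should be the working assumption. Use HepG2, first confirming that both catalase and thiolase stain as puncta. Then blot the fractions for thiolase and alkyl-DHAP synthase, looking for the smaller, mature forms produced inside peroxisomes. Should the material also serve ether lipid work, compare the HepG2 stock's plasmalogens with those of control skin fibroblasts first, because they can be very low.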